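Two groups of fly clock neurons can stay labelled under a repressor meant to darken them, even while another cell goes dark as intended. Repressor and activator levels probably differ from cell to cell. Anyone trusting the design assigns the surviving branches to the wrong neurons. What I take from this reading is that suppression seen in one place doesn't certify it elsewhere.

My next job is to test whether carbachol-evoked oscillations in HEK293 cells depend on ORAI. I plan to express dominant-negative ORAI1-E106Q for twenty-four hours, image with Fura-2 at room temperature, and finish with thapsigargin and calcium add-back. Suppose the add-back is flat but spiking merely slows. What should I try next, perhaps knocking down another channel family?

That move assumes I've eliminated something that I have only opposed, and whatever escapes opposition gets blamed on the next candidate. My mutant is the repressor, the flat trace is the cell that goes dark, and the spikes are the stray branches. My mismatch is between assays, though, so inspecting more add-backs won't help. I could spend months hunting a channel that isn't involved.

Flat add-backs can coexist with oscillations in these cells, probably because influx below Fura-2's limit refills stores. E106Q largely stops HSG salivary cells, but I can't borrow that outcome. So I'll first put 5 µM Gd3+ on the mutant cells, recording beside controls and ORAI triple knockouts in 2 mM calcium. If the knockouts run down and Gd3+ brings the mutant to their level, residual ORAI entry is my likely explanation.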